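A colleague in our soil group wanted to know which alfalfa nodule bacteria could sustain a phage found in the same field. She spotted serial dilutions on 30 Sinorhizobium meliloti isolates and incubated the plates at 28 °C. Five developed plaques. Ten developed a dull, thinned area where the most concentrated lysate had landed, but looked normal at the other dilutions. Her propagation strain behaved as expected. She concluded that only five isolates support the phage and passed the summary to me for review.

Measure whether the phage titre rises in liquid cultures of those ten isolates before excluding them. A plaque requires successive infections to spread while the lawn is still growing, so an isolate can yield new phage and show only thinning. Thinning can also arise without replication, for instance from enzymes that digest surface polysaccharide.

She should add about 0.1 phage per cell to exponential cultures, take a starting titre, and shake them at 28 °C for 24 hours. She should then remove the cells and titrate on the propagation strain. Phage in sterile broth, phage with the propagation strain, and each isolate by itself provide the controls.

An isolate counts as a host if log10(final/starting titre) shows a rise beyond titration error and any sterile-broth change in at least two independent experiments, each duplicated. The summary should identify such hosts as found in broth and report no detected amplification for the others.

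There is too little evidence to say how many rhizobia will pass, and it may be none. At present, she has five hosts and ten unresolved isolates.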